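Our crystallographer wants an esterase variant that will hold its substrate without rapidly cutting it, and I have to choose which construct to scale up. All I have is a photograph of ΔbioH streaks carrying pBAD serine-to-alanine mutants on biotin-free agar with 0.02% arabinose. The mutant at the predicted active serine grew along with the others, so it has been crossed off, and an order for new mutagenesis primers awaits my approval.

The primers can wait. Choosing a construct depends on knowing the nucleophile, and this photograph cannot rule one out. The biotin needed for a streak is so slight that overexpression may have compensated for a nearly inactive enzyme.

I will restreak the existing set, with both controls, on biotin-free M9 containing 0.2% glycerol and 0.1 U/mL avidin, this time omitting arabinose. Induced and biotin-fed plates will sit beside it. As long as the wild type complements uninduced and the vector fails, that plate governs my choice. Failing that, I will find the minimum arabinose the wild type needs.

If the crossed-off mutant turns out to need induction, it goes back to the top of my list. I will then make a small preparation, check that it is folded, and compare it with wild type over 3 to 100 nM. I also need to see whether substrate survives at crystallization concentrations, because activity sufficient to feed cells could consume the ligand over days in a drop.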